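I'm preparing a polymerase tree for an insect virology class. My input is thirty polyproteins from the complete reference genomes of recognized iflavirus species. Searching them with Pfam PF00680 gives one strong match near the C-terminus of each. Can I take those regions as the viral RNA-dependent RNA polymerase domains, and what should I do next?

Matches like these arise because iflaviruses translate one polyprotein with the polymerase near its end. PF00680 can mislead among proteins from cellular organisms, where it also recognizes reverse transcriptase relatives like those that have entered its source alignment. Your sequences all come from established RNA viruses that encode no reverse transcriptase, so the ordinary reading holds.

Extract the domains using HMMER's envelope coordinates, align them, and check that the catalytic motifs line up. Trim poorly aligned ends, then infer a maximum-likelihood tree with bootstrap support.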